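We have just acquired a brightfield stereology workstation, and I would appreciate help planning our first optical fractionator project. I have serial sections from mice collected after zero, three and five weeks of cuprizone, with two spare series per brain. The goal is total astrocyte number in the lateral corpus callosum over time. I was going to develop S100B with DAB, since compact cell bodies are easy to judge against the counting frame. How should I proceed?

An unstained astrocyte cannot be counted, however unbiased the sampling. S100B performs well at the midline, but laterally it can leave around a third of astrocytes unmarked, and that share may change over your time course. Settle the stain before designing the grid.

1. Label a spare series from every time point by fluorescence for GFAP, S100B, SOX10 and DAPI. The regional evidence is sparse, so your own tissue should decide.
2. Within consistent lateral boundaries, sort SOX10-negative cells into GFAP-only (G), S100B-only (S) and double-positive (B) classes.
3. Compare GFAP coverage, (G+B)/(G+S+B), with S100B coverage, (S+B)/(G+S+B). These are ceilings, as double-negative astrocytes escape both. Carry forward the marker that stays high and steady over time. I would expect GFAP to do better in the lesions.
4. If you use GFAP, add a nuclear counterstain and count only nuclei belonging to a stained soma or emerging processes. Ignore fibers that merely pass by.

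Present the estimate as marker-positive astrocytes. Reactive cells increase their GFAP, so use the remaining series for locally validated ALDH1L1 before claiming that the total changed.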